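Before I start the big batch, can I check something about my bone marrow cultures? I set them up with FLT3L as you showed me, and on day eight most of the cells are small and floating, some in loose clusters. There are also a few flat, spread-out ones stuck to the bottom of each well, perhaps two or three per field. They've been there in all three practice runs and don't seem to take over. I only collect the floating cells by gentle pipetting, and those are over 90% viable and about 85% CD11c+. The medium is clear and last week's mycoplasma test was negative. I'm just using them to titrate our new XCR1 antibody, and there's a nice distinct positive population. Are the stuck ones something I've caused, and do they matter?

You haven't done anything wrong, and they don't matter for your titration. A few flat, adherent cells are a normal part of FLT3L cultures. They're most likely macrophages, perhaps with the odd stromal cell, which come along with the marrow and settle on the plastic. Small floating cells in loose clusters are just what you want on day eight, and your viability, CD11c staining and distinct XCR1 population all say the cultures are working.

Go ahead with the big batch, keeping the same FLT3L lot, serum and seeding density. If you're moving to larger dishes, keep the depth of medium about the same too, so the cells per unit area don't change. Carry on harvesting by gentle pipetting, which leaves the stuck cells behind. There's no need to scrape or add a step to remove them.

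For the titration, six to eight twofold dilutions, starting at about twice the supplier's suggested amount, should cover the useful range. Keep the cell number, staining volume, time and temperature the same as in your real experiments, and include Fc block, a viability dye and a tube without the XCR1 antibody. Only the cDC1 fraction expresses XCR1, so the other DCs give you a built-in negative population. Choose the lowest concentration that gives close to the best separation without shifting those negatives upwards, and write it down in micrograms per millilitre along with the lot number.

If the antibody is eventually meant for digested tissue, try your chosen dilution once on that tissue, since the background and staining intensity can differ from cultured cells.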